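Reading quickly, I'd have taken "passes the endotoxin test" to mean "free of bacterial stimulants". Yet protein made in endotoxin-free bacteria can pass and still excite human immune cells, probably through stray lipoproteins. The test only notices contaminants that act on one particular receptor.

I'd have misread the copper pump ATP7A too. Antibody staining of patients' skin cells shows it mainly when it is gathered in one compartment, the Golgi. A normal amount spread thinly looks like none, and gets called degraded.

In each case the thing sought must meet a second condition to be seen, so a blank proves less than it seems to. Now for my own job.

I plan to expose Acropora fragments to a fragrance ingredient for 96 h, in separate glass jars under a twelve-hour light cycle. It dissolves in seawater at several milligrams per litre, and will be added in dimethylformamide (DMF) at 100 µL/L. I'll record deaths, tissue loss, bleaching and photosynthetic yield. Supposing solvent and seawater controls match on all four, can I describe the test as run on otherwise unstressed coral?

Stress is my contaminant or my pump, and its second condition is that it must damage the tissue or the algae. Any other distress would slip past, and I'd certify the solvent too readily. Unlike the pump, though, stress has no total that I can measure, so I need to know which other sign to watch.

Montipora digitata supplies one. For unknown reasons, DMF can make it eject its digestive filaments below the usual 100 µL/L ceiling, while my four measures show nothing significant at 1,500. That rests on one clone, so for Acropora it's only a suspicion. Still, matching controls would justify only "no detectable effect on these endpoints".

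I'll use a saturated stock instead: excess compound stirred in seawater in glass for 48 h at test temperature, settled for an hour, and the central 80% diluted and analysed. If that proves impractical, I'll keep DMF to about 6 µL/L and compare filament ejection in both controls under a stereomicroscope.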